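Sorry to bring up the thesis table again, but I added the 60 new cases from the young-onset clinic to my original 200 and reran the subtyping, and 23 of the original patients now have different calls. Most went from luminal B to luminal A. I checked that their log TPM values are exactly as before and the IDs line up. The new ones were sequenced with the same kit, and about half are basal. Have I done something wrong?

Probably not. Most subtyping methods, including PAM50, centre each gene on the cohort median before comparing samples with the centroids. Adding about 30 basal tumours raises the proliferation medians and lowers the luminal ones, so your original tumours look less proliferative and borderline luminal B cases become luminal A, despite identical TPMs.

1. Rerun the original 200 alone and save the gene medians. If the old calls don't return, look for a changed package version or setting.
2. Subtract those saved medians from all 260 and classify with further centring and scaling switched off. All 23 should revert, confirming the cause.
3. Choose one fixed reference for the thesis. The original 200 are reasonable if their ER mix resembles the PAM50 training set, which was roughly 60% ER-positive. If their mix is far from that, use subgroup-specific centring, or take medians from an ER-matched subset and apply them to everyone. Some original calls will then change for good reason.
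4. If you use a subset, even a large one, the random draw can flip nearly tied tumours. To steady them, take each gene's mean log2 expression within each preliminary subtype across all 260, average those means equally (omitting normal-like if scarce), and reclassify with that as your reference. Check that about ten starting subsets give nearly identical final calls.
5. Add the gap between the top two centroid correlations to your table. I expect it will be small for most of the 23, since luminal A and B lie on a continuum.

Avoid centring the young-onset cases on their own, because with so many basals that would distort their calls. State the reference in your methods, and keep its values for future additions processed the same way.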